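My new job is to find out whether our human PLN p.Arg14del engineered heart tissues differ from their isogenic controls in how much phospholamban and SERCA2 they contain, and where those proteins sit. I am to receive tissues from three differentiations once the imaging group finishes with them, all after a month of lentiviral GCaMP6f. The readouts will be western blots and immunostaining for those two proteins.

The month of GCaMP6f makes me pause. In this model it makes mutant tissues contract more strongly and reduces several metabolic and ER stress markers. If I were being asked how weak or how stressed the mutants are, these samples would understate the answer, and I would need tissues grown without the sensor.

But I am measuring only the amount and location of phospholamban and SERCA2, and the sensor leaves those unchanged in these tissues. Growing an untransduced set would cost another month without altering my comparison.

What I need, then, is ordinary care. I will divide each batch between lysis and fixation, run both genotypes on the same blots, stay within the linear range and normalise to total protein. I will stain the sections together, use fixed microscope settings and score localisation blind to genotype. Differentiation batch will go into the analysis, and the methods will mention the transduction.

I will accept the imaging group's tissues and go ahead with the blots and staining.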